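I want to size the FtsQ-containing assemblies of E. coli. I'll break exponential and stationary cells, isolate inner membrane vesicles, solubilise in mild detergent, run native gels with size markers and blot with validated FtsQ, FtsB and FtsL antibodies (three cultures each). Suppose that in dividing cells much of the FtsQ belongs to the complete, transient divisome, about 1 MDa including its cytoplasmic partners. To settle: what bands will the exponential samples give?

The gel shows only what survives preparation. The complete divisome depends on weak contacts, GTP-dependent FtsZ polymers and an intact envelope. Breaking cells and isolating vesicles dilutes nucleotides and washes away cytoplasmic partners, and detergent then removes the membrane support. FtsQ, FtsB and FtsL bind each other much more stably, so they should stay together. Capturing the whole assembly would probably need crosslinking before lysis.

Expect little or no 1 MDa band, even though the complex existed in the cells. The exponential samples should mainly give an FtsQBL band recognised by all three antibodies, at roughly 100–300 kDa including detergent, possibly with some free FtsQ and larger FtsW/FtsI-containing subcomplexes.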